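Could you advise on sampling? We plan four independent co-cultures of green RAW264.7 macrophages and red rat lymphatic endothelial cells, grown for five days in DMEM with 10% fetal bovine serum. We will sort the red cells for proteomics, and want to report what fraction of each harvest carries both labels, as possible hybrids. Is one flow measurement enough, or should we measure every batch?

You will be counting a stress-associated behaviour in thriving cells, which ordinarily makes me cautious. Undemanding conditions give an underestimate whenever the count is meant to describe what cells could do elsewhere. These two lines form far fewer hybrids in serum than without it, possibly because starvation resembles tissue stress, so your medium would be a poor choice for measuring fusion capacity.

Your number, though, describes the very material going into the mass spectrometer. If serum keeps hybrids rare, they really are rare in those samples, and the count is correct.

Keep your medium and measure all four batches at harvest. Gate on live single cells, divide the double positives by all red cells, and report each percentage beside its proteomics sample.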